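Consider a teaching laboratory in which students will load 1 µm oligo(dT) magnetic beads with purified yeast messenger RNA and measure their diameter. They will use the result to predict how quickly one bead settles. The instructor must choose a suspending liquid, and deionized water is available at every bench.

Water can yield the diameter of a clump. Lab-coupled oligo(dT)25 MyOne beads bearing purified 900-base RNA aggregate within minutes in stirred water, yet remain separate in high-salt SDS lysis/binding buffer. Mixed yeast RNA lies outside that established case, so check beforehand. Wash portions thoroughly into each liquid, then probe-sonicate and stir both at the highest class concentration. Size them at 0, 5 and 20 minutes, diluting in matching liquid. If buffer gives clumps, monitor size throughout the exercise. Otherwise, have students use freshly sonicated beads in buffer.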